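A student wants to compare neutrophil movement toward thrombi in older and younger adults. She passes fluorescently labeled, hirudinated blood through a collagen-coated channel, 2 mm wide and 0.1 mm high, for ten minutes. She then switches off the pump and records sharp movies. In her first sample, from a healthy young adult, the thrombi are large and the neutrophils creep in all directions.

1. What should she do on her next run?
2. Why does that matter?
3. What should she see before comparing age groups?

1. Keep whole blood flowing for the entire recording. She should use 100 s⁻¹, here 20 µL/min, for ten minutes of thrombus formation and twenty of filming. That takes 0.6 mL plus dead volume.

2. Finished thrombi are not enough to guide neutrophils. The cue is probably a plume released during growth and carried downstream. Stopping flow or substituting buffer leaves healthy cells slow and undirected, which could hide any age difference.

3. Healthy control cells should favor upstream steps and lie closer to thrombi than matched random tracks do.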